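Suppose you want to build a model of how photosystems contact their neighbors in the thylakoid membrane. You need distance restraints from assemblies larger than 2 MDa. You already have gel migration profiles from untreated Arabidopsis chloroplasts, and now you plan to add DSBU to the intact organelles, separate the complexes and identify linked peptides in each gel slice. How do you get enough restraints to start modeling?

You only get restraints from protein that dissolves. Most of you would choose digitonin, but cross-linked chloroplasts barely yield to it. Would more DSBU help? It makes extraction worse. Would dodecyl maltoside? It gives you mostly the smaller complexes. So use SDS, because the partners you have captured are already covalently attached.

You cross-link at 0.3 micrograms of chlorophyll per microliter, with 1 millimolar DSBU and 10 percent DMSO, for two hours at room temperature. Add an equal volume of 2 percent SDS in pH 7 imidazole solubilization buffer, so you end at 1 percent. Twenty minutes later, spin for two minutes at 20,000 g. Put the equivalent of 20 micrograms of chlorophyll on a large-pore gel, with no Coomassie anywhere and 0.1 percent SDS in the cathode buffer. Take 45 minutes to reach 100 volts and another 18 hours to reach 460.

Experience with this is still narrow, so count cross-links per slice and run a control without DSBU. And remember when you model that these masses are apparent, and better recovery does not prove native structure.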